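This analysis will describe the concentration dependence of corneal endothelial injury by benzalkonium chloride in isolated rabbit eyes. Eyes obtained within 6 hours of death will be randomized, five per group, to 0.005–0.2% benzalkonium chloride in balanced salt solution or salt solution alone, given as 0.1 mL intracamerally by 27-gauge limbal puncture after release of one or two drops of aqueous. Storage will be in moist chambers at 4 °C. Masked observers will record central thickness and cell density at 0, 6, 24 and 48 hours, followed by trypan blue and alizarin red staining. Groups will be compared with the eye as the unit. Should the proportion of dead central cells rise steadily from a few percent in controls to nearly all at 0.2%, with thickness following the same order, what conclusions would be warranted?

Puncture, aqueous release and injection can injure endothelium, but the controls undergo all three. To explain the result, handling would have to kill many central cells and do so increasingly with concentration. With randomized eyes, a peripheral entry site and only a few percent dead cells in controls, its contribution is small.

Cold storage suppresses endothelial pumping, so even control corneas may swell. That shared background affects absolute thickness but would not generate a concentration ordering. Extra swelling in treated eyes is consistent with barrier damage, and the staining independently supports cell injury.

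The injected solution also mixes with the remaining aqueous, diluting it roughly three- to fourfold. This changes the concentration reaching the cells while preserving the order of exposures, so doses should be reported as injected concentrations.

The warranted conclusion is that intracameral benzalkonium chloride causes concentration-dependent endothelial death and corneal swelling in isolated rabbit eyes, with nearly complete central cell death after 0.1 mL of 0.2%. This applies to 48 hours of cold exposure without aqueous turnover or repair, and does not establish a safe threshold for living eyes or topical drops.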